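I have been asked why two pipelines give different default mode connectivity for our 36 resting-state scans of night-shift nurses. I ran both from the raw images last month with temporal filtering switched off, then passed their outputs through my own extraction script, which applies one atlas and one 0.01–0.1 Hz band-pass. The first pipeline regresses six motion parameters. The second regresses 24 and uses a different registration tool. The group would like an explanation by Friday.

Could one set have missed its filter? That is a risk with series prepared elsewhere, where a file marked "filtered" can equal its unfiltered counterpart. With those, I would compare variants and spectra, then match the filtering. Here I filtered both sets myself with the same code, so they already match.

I can go straight to the documented differences. I will compute each nurse's default mode gap in z = arctanh(r), rerun the first pipeline with 24 motion parameters, and separately swap the registration. Then I will rank the two changes by how much of the gap each closes.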